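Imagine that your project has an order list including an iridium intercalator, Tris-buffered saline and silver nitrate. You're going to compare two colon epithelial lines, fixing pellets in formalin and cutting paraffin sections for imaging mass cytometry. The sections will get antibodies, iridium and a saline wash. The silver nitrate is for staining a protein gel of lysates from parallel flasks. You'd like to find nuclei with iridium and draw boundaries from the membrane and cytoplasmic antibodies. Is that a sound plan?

Yes, it is. Some of you may have paused at those three reagents, so let's recall when they cause trouble. If you put iridium on a pellet section, wash with Tris-buffered saline, and then put 10 µM silver nitrate on that same section, you get flakes containing both metals. They confound the silver outline and turn up in the iridium image.

Now follow the silver in our example. It goes onto a gel and never touches the slides. Whether the flakes come from the stains precipitating together, as is probable, or from leftover chloride bringing down silver that traps iridium, there has to be silver on the section. Here there is none.

So you have no reason to change the intercalator, replace the wash or spend sections on silver controls. Take your well-stained membrane and cytoplasmic channels, scale each to run from zero to one between its 0.5th and 99.5th percentiles, and average them. Pair that image with iridium, segment your cells, and carry on with the comparison.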